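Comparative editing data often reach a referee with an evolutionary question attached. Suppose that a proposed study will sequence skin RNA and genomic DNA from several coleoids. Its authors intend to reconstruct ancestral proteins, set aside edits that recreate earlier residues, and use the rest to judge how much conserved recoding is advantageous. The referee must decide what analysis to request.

The customary filter treats every restorative edit as compensation. It can understate adaptation, because an ancestor's G shows that G was viable then without showing that it is preferred now. The referee should ask for these sites to be retained.

Laboratories have reached opposing results on whether ancient recoding sites become G more or less often than synonymous edited sites. The authors should therefore make that comparison first, altering species membership and the definition of ancestral editing in separate runs.

A reasonable starting test then assumes that each site merely prefers one base. It is applied to each ancestor-to-descendant path.

1. Identify ancestral sites from editing in at least two species off the path, at least one of them descended from the ancestor. Omit the tested descendant, where substitution to G would erase the editing.
2. Tally nonsynonymous and synonymous sites above 10% editing as N and S, and those below 5% as Nw and Sw.
3. Take weak sites to prefer A, and stronger unwanted editing to be eliminated at least as efficiently. The ceiling on A-preferring sites is NA = S × Nw/Sw, and the floor on G-preferring sites is NG = N − NA.
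4. Estimate nonsynonymous and synonymous A-to-G rates, RN and RS, from unedited adenosines of similar conservation in edited genes. Keep separate estimates inside and outside 200 bases from recoding sites.
5. Compute NA × RN + NG × RS. This is a lower limit only where background rates hold at edited positions and G-preferring sites substitute no slower than RS.
6. Draw a million null totals, allowing for sampling error in counts and rates. P is the proportion not exceeding the observed total.

Shared, strongly edited neural sites in squid and cuttlefish can fall short of this expectation. For skin, that outcome must be checked afresh across trees, thresholds and both backgrounds. The result concerns the pooled set and excludes weak and species-specific sites.

The referee should accept a consistently surviving deficit as support for useful editability, and require that an unstable one be reported with its dependencies and without an adaptive fraction.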